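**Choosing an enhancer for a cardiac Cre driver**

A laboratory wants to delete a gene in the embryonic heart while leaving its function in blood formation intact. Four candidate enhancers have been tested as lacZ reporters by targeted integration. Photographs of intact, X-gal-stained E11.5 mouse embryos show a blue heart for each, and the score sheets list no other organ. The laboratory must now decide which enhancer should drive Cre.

Section embryos from all four candidates before choosing. A convincing heart-only pattern can conceal liver activity, probably because the liver has its own colour and sits immediately below the heart. Such a driver could delete the gene in developing blood cells. How often this is missed is unknown.

Keep xylene out of processing, since it can dissolve the blue product. Move fixed embryos from 70% ethanol through 80%, 95% and three changes of 100%, then through paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes each. Cut 5 µm sections spanning heart and liver. View them without counterstain for signal, and with haematoxylin and eosin for anatomy.

Require blue inside liver cells on at least two sections, paying particular attention to sinusoidal erythroblasts. Include a nontransgenic embryo, and confirm that the heart kept its stain. With targeted integration, two independent embryos should agree.

Prefer a candidate with reproducible cardiac staining and an unstained liver in sections. Then validate the finished Cre line, because these embryos represent only one stage.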